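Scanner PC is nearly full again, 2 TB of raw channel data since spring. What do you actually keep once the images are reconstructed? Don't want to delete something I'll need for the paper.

Keep the raw data for anything that might reach the paper, because you can't redo a reconstruction from images. At 2 TB, I'd archive everything, since drives cost less than repeat experiments.

1. Keep raw data long term for study runs, controls, calibrations and runs you excluded.
2. Store pulse energies, settings, probe geometry, reconstruction code and parameters alongside them, plus final images and ROIs.
3. Delete alignment scans, aborted runs and intermediates you can regenerate if space is tight.

Compress losslessly and make two copies, ideally on institutional storage and an external drive. Verify checksums and reconstruct one dataset from the archive before clearing the PC. Check your funder's retention rules too, as five to ten years is common.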